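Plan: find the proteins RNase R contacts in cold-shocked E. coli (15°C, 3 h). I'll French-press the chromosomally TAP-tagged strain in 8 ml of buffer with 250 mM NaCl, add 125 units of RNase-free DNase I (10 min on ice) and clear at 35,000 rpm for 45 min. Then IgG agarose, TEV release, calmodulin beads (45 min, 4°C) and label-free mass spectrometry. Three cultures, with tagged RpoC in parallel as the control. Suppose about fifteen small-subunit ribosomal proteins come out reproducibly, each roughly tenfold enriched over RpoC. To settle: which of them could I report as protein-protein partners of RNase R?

Enrichment over RpoC measures how much more of a protein accompanies one bait than the other. The comparison cancels background that the purifications share, such as binding to the beads or tag. Reading the remainder as protein contacts also assumes that indirect capture cancels, and here the baits differ. RNase R binds and degrades structured RNA, including rRNA, whereas RpoC mainly brings down transcription complexes. Although those can carry ribosomes, they are not a matched control for affinity towards rRNA.

Nothing in the procedure deliberately breaks an RNA bridge. The DNase is RNase-free, and 250 mM NaCl leaves most ribosomal proteins bound to 16S rRNA. A single contact with that RNA, or with one ribosomal protein, could therefore recover about twenty proteins together. Fifteen proteins from the same subunit, all similarly enriched, are just what capture of a whole particle predicts, and it would recur in every culture.

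The clearing spin might seem to exclude this. Depending on the rotor, it gives roughly 100,000 to 150,000 g and will pellet many polysomes and 70S ribosomes. However, 45 minutes is unlikely to clear the slower 30S subunits, precursors and fragments, and these are so abundant that a small surviving fraction would suffice.

None of the fifteen can be reported as a protein-protein partner on these data. The supported statement is that RNase R co-purifies with 30S subunits or related particles in cold-shocked cells. To go further, split the lysate, purify with and without thorough RNase A or Benzonase digestion, and confirm loss of the rRNA, since ribosomal proteins protect parts of it. Proteins that disappear are RNA-dependent associates, although a real contact requiring the assembled subunit could also be lost. Survivors are candidates, and calling any of them direct requires binding between purified, RNA-free proteins or identification of cross-linked peptides.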